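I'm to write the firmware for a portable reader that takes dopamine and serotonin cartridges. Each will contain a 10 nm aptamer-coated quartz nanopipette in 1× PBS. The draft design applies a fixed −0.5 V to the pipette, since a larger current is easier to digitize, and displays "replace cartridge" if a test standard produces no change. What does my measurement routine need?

That error message could condemn working cartridges. These sensors respond at positive bias, on the smaller current, which the draft never samples.

I need the electronics to sweep from −0.5 to +0.5 V in both blank and standard. I'll compute (standard − blank)/blank from the +0.5 V currents and store each cartridge's measured direction, because dopamine sends its current down and serotonin sends its current up despite their matching charge.

I'll request a supply that covers both polarities and base the cartridge test on whether the +0.5 V change exceeds blank drift.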